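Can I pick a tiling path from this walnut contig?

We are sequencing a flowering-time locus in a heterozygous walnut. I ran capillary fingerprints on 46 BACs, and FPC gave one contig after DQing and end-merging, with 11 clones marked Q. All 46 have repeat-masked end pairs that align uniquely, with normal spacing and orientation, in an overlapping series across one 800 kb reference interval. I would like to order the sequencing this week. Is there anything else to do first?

Go ahead and pick your tiling path. Choose a small set of overlapping clones that spans the interval, confirm each overlap from shared bands and end coordinates, and favor clean fingerprints where you have a choice.

Your questionable (Q) clone fraction is 11/46, or about 24%. In an unanchored contig, anything above roughly 20% would justify checking for a chimera. Unrelated regions that share many bands can be joined in the initial build, and they often stay joined because the DQer merely tries stricter cutoffs. You would then use independent anchors to see whether the clones came from different places.

Your end sequences already place every clone in one continuous interval, so there is no second region to separate. You have no reason to split or rebuild. Differences between haplotypes or noisy fingerprints could account for the Q labels, and allelic clones belong at the same reference position anyway.

Labs have had mixed success with Q fraction as a warning, so check it against anchors if you later apply it to a whole library.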